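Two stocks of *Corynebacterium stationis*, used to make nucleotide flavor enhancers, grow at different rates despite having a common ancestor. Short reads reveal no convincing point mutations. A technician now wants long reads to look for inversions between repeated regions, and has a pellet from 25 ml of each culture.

**1. What should he try?**

He should pilot Zymolyase 100T, using 30 units per pellet in 2 ml containing 2% each of SDS, Tween-80 and Triton X-100, 5 mM DTT, 2 mM EDTA, 250 mM NaCl and 1 mg/ml RNase A. Incubation (50°C for 30 minutes, then 37°C for 3 hours) precedes gentle phenol-chloroform extraction and isopropanol precipitation.

**2. Why might that work without yeast glucan?**

Zymolyase includes protease, which may help where detergents alone fail. Beads can leave only 2–8 kb.

**3. Is success assured?**

No. The expected 20 kb applies to *C. glutamicum*, so he should check a gel against an enzyme-free preparation.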